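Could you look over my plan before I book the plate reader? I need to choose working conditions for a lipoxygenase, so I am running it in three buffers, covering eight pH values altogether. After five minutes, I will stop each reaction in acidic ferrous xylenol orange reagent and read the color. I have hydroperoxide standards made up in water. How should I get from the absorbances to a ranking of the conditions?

Replace the water standards with eight series, one for each buffer and pH, made from your reaction buffers at working strength. Even this strongly acidic reagent can give up to about twice the color for the same hydroperoxide in one condition as in another, so a shared curve could pick the wrong winner. Include a blank and a no-enzyme control for each condition, and fit each linear range. Calculate concentration as (sample absorbance − control absorbance) / that condition's slope, divide by five minutes, and then rank. The effect is thinly documented, so rely on your own slopes.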